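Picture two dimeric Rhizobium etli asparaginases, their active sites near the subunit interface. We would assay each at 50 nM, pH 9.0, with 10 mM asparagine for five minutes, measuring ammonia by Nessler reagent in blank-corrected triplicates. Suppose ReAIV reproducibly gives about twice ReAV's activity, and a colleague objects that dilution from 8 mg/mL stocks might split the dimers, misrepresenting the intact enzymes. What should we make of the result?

Your colleague's objection depends on how 50 nM compares with the dimer dissociation constant. Taking roughly 40 kDa per subunit, your stocks are about 200 µM, so the dilution is around 4,000-fold. To create a twofold difference, ReAV would have to be half dissociated while ReAIV stayed intact. That needs a dissociation constant near 50 nM and separation within the handling time. Dimers whose interfaces help build the active site are usually tight and slow to separate, so I think this is unlikely, although the stock concentration tells us nothing either way.

I would also compare enzyme with substrate. You supply 200,000 asparagine molecules per enzyme, so exhausting them in 300 seconds takes an average turnover of about 670 per second. At a plausible few hundred per second, you would consume several millimolar, enough for the rate to sag if Km is in the millimolar range. This affects the faster enzyme more, so it would narrow the gap and could not create it. The twofold result also means that ReAV has used at most half its substrate. Millimolar ammonia needs diluting into the Nessler reagent's linear range, but saturation there would likewise compress the difference.

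I would accept that ReAIV is about twice as active as ReAV at pH 9.0 and 10 mM asparagine, with dimer splitting an unlikely explanation. If conversion exceeded roughly 10 to 20%, shorten the incubation before quoting initial rates, as the ratio may be somewhat larger. Constant initial rate per enzyme over a few concentrations would answer your colleague directly.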